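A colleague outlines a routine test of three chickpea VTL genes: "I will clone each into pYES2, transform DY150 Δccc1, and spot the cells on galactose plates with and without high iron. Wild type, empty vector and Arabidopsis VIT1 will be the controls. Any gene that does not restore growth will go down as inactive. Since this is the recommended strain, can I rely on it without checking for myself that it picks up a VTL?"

The spots in this assay reflect how well cells cope with iron once their vacuolar iron transporter, Ccc1, is gone. The mutant grows poorly on high iron, and a plant protein that relieves the stress lets it grow further down a dilution series. Whether that gain is visible can depend on the host. Medicago truncatula VTL4 and VTL8 partially rescue the mutant in DY150, a W303 derivative, and show no rescue in BY4741.

Your most important choice is therefore right, and you need no comparison of backgrounds before starting. The remaining gap is small: rescue by VIT1 does not guarantee that your plates can reveal a VTL. I would run the work as follows.

1. Keep DY150 Δccc1 and pYES2. Add VTL4 or VTL8 if you can get either, so that a known VTL sits beside your candidates.
2. Retain VIT1 and the empty-vector mutant. Give wild-type DY150 the empty vector too, so that it grows without uracil.
3. Match the cell densities and spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4.
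4. Read the plate without added iron first. If transformants fail there, sort out the medium, transformation or constructs.
5. Judge each chickpea gene against the empty-vector mutant. If "restore growth" means matching wild type, your rule would reject VTL4 and VTL8 themselves.
6. If the known VTL rescues and a candidate does not, check that candidate's expression and localisation before interpreting the failure. If the known VTL also fails, get the assay working before scoring negatives.

Go ahead in DY150, with one extra row for a Medicago VTL and with reproducible improvement over empty vector as your criterion.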